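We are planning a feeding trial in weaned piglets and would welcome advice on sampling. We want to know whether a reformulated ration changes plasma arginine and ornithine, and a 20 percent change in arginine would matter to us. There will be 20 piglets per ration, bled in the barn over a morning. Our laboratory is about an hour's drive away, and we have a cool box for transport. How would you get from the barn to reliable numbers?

A quick comparison of tubes spun after the drive could credit the ration with a change that arose in the cool box. The warning comes from mice, where some whole blood kept on ice for about two hours gives plasma arginine below 20 µM and ornithine above 150 µM. The hold is the likely reason, probably through arginase activity. Whether piglet blood does the same is something to check, and the mouse figures should not serve as your cutoffs.

Borrow a portable centrifuge and run this check before the main collection:

1. Draw EDTA blood from several piglets on each ration, and divide every draw between two tubes.
2. Spin one tube immediately in the barn. Quick-freeze its plasma, carry it back on dry ice and store it at −80°C.
3. Keep its partner on ice in the cool box for the longest delay any real sample would face. Count the whole morning's bleeding, the drive and the unloading. Then spin it, quick-freeze the plasma and store it with the first.
4. Record any hemolysis in either tube.
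5. Measure both amino acids in all the tubes in one assay run.
6. For each piglet, calculate 100 × (held − immediate) / immediate for both amino acids. Look at every animal's result, since a reassuring mean could conceal one or two large shifts.

A fall in arginine with a rise in ornithine in the held tube confirms a handling artifact. If both tubes from an animal look extreme, investigate the piglet, the draw or the assay. Don't turn the average shift into a correction factor, because samples may be affected unequally.

If the change in every pair is small beside your 20 percent target, transport whole blood within the time you tested. If it isn't, or you can't run the check, spin each tube in the barn as it is drawn, quick-freeze the plasma and keep it at −80°C once you are back.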